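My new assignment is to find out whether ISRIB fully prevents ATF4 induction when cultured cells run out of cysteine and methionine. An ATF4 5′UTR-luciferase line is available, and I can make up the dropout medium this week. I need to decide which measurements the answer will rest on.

Ordinarily I'd validate the reporter under ER stress and trust it afterward, but that could make a partial block look total. In HEK293T cells, 200 nM ISRIB stops both reporter and protein induction under ER stress, yet leaves some induced ATF4 during this starvation while the reporter goes flat.

Immunoblotting catches that remnant, even if its edge in side-by-side samples is unconfirmed. I'll blot endogenous ATF4 in my own cells at my endpoint, fed and starved, with and without ISRIB, adding a tunicamycin pair to verify the compound. Those bands will decide whether I write "fully".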